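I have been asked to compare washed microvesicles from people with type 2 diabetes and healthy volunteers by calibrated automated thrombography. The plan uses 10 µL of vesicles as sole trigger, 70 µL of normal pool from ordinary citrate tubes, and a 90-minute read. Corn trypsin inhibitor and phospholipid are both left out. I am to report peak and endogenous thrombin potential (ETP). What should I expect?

What strikes me is that the samples must ignite the reaction themselves, and some will barely manage it. Wherever a cascade has an inhibitor guarding its first steps, a faint input spends a long time near the tipping point. Small differences between wells become large differences in timing, and the slowest reactions run off the end of the record.

My faint inputs are the volunteers' vesicles, and the guard is tissue factor pathway inhibitor (TFPI). So I expect late curves with poor duplicates, and perhaps most control curves failing to regain baseline. Those will have no ETP. Their peaks will read too high, because the alpha-2-macroglobulin correction will be missing. If the patients really are more active, I will understate the gap whether I keep those peaks or discard the weak controls.

The two omissions are right, but I also have to block TFPI. I will make a new pool in low-contact-activation tubes, such as Sarstedt Monovette 0.106 M citrate, discarding the first tube, so that the plasma does not trigger itself. On the day, it gets inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, titrated from 100 µg/mL, calibrator plasma included. I will thaw patient samples only once volunteer curves finish and treated blanks stay flat.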